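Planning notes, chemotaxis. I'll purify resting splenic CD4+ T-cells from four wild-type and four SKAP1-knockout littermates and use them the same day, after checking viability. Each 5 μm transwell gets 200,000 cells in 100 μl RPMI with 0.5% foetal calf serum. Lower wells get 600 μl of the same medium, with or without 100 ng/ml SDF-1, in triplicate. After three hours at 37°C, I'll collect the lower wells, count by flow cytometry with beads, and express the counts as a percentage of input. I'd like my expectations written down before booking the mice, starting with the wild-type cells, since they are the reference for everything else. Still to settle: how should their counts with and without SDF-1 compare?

Resting mouse CD4+ T-cells express CXCR4, and 100 ng/ml SDF-1 is roughly 12 nM, well within its effective range. The cells can squeeze actively through 5 μm pores, but relatively few cross without a stimulus. They also need no added adhesion coating to respond in this format.

One possible concern is that serum supplies attractants or adhesion proteins that lift the background and obscure the chemokine response. To matter, it would have to drive migration close to the level produced by SDF-1. At 0.5%, and at the same concentration on both sides, it provides no starting gradient and probably only a small effect on general motility. It is also present in your control wells, so that contribution is measured. I wouldn't expect it to hide either the wild-type response or a substantial knockout defect, and I would keep it to support viability.

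Freshly isolated cells can also have some CXCR4 internalised after exposure to chemokine in the spleen. This could trim the response, but abolishing it would require nearly complete, sustained desensitisation. Surface receptor recovers during handling and incubation at 37°C, so that is unlikely over a three-hour assay.

I would write down that wild-type counts should be clearly higher with SDF-1, probably by around five- to tenfold. As rough planning figures, expect 1–5% of input in medium alone, or 2,000–10,000 cells, and 15–40% with SDF-1, or 30,000–80,000 cells. The exact percentages will vary with the preparation, but the direction should hold in all four mice. Record both basal and stimulated percentages for each animal, so that you can distinguish altered general motility from an altered chemokine response in the knockouts. The plan is suitable as it stands.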